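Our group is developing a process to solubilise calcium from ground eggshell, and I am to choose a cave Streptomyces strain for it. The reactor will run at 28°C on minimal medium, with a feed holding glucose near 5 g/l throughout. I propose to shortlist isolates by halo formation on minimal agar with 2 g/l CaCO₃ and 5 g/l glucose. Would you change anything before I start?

I would keep that recipe. It would be a poor sole plate for finding all your dissolvers, since glucose switches off clearing in many cave Streptomyces on minimal agar. For such a census, you would lead with the same agar minus the sugar. But your reactor holds glucose near 5 g/l continuously. A strain that works only in its absence fails your specification, and you want the screen to leave it out.

Pour the plates with the carbonate evenly suspended and at a consistent depth. Spot similar inocula in duplicate, set aside uninoculated controls, and incubate for 4 weeks at 28°C. Note colony growth and halo width separately, and shortlist isolates that clear in both replicates. Stay with your minimal base, as the response to glucose can be different on dilute nutrient agar.

Then grow the shortlisted strains with eggshell in the actual process liquid, maintaining the feed, and measure dissolved calcium against a sterile control. That supplies the quantitative ranking for your final choice. Start the screen with glucose in every plate.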